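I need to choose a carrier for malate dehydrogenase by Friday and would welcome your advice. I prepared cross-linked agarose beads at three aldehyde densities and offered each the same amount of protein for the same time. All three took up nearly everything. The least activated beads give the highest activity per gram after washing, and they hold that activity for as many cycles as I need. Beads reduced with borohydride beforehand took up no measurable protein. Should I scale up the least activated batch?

Yes, scale it up. Sparse activation can backfire on hydrophobic carriers such as lignin, where exposed backbone probably inactivates adsorbed enzyme. That situation calls for denser groups or a hydrophilic coating. Your agarose is already hydrophilic, and your reduced beads confirm that it does not adsorb this protein.

The usual reasoning therefore applies, and fewer attachment points probably mean less distortion. Keep the low density, along with your present loading and contact time. Then assay the larger batch per gram of washed beads and confirm that it lasts through your required cycles.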